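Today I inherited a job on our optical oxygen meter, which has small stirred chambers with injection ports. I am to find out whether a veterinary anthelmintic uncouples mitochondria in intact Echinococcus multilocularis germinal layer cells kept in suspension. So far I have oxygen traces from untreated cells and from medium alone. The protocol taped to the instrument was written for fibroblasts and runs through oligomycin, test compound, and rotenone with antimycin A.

The last addition is what needs thought. For fibroblasts, it defines a non-mitochondrial floor. Intact germinal layer cells can show no response to those inhibitors even though FCCP speeds their respiration and depolarizes them. Subtracting that supposed floor would erase nearly all my baseline and make ratios erratic. Demanding that the inhibitors reverse the drug's effect could also make me dismiss a real uncoupler.

Changing the sensor should not change the cells, but the evidence is one laboratory's Seahorse observation, with no known cause. My plan therefore starts with a check.

1. I will compare rotenone plus antimycin A with vehicle, and try the same stocks on fibroblasts. If only the fibroblasts respond, I will drop both the addition and the subtraction. If the parasite cells fall to a clear plateau, the correction stays.
2. I will use medium containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, with enough cells to keep the oxygen slope well above cell-free drift, even after oligomycin.
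3. I will titrate FCCP over 0.05–1.6 µM. The expected optimum of 0.4–0.5 µM may shift in a chamber, and the anthelmintic needs its own titration.
4. Each run will consist of baseline, 1.5 µM oligomycin, and then drug, FCCP or matched DMSO.
5. From the consumption rates immediately around that last addition, I will calculate **(new rate − preceding rate)/preceding rate**. I will run both controls in each of at least three independent experiments and record concentrations.
6. Separately, I will treat cells for one hour, starting at 10 µM drug, alongside FCCP and DMSO. After 30 minutes in 0.1 µM TMRE and a wash, I will image about 30 aggregates per condition and divide each one's integrated fluorescence by its area.

Faster oxygen use together with dimmer aggregates will support uncoupling, even if the mitochondrial share of consumption remains unknown.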